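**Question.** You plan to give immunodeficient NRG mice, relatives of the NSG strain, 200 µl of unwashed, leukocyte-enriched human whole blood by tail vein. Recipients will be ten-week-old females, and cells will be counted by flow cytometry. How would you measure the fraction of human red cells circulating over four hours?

**Model answer.** A fraction needs a starting value, and the process begins before anyone can sample it. Fast, temporary changes can pass unrecorded in such a gap. After an essential gene is deleted in mouse sperm precursors, for example, affected cells die, so late samples understate the deletion.

Here the first bleed could miss an early loss, inflating everything divided by it. In NSG mice, human cells are apparently partly sequestered by five minutes. With this product, that baseline lies in a trough, and normalized red cells tend to exceed 100% over 2–4 hours.

I would suspect this in NRG mice and check with a pilot sampled densely from one minute. I would add about 20 µl of washed fluorescent mouse red cells, confirm that this tracer stays stable, and report each bleed's human-to-tracer ratio divided by the injected ratio.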